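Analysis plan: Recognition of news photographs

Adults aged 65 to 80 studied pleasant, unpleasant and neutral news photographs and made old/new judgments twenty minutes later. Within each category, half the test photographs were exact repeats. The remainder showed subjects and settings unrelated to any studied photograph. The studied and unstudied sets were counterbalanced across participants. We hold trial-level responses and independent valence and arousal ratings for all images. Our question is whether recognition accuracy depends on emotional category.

A quick ranking by hit rate would mistake willingness to say "old" for better memory. Emotional photographs may attract that answer whether or not they were studied, so we will use standard signal detection measures.

The old/new format itself suits this question. It causes trouble when a test includes close variants of studied pictures and their rejection is read as noticing a change. A variant can also be rejected because its original never came to mind, and such designs need a separately scored "similar" response. All our unstudied photographs are unrelated to the studied ones. They have no originals to retrieve or changes to notice, so "new" is an ordinary correct rejection. We will proceed as usual.

1. For each participant and category, we will calculate the hit rate, H = P(old | repeat), and false alarm rate, F = P(old | unstudied). Each category will supply its own baseline.
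2. To avoid rates of zero or one, we will add 0.5 to every hit and false alarm count and 1 to each corresponding trial total.
3. We will calculate sensitivity as d′ = z(H) − z(F) and criterion as c = −[z(H) + z(F)]/2, where z is the inverse standard normal distribution function.
4. The primary test will be a repeated-measures analysis of d′ across categories, followed by Holm-corrected paired comparisons. We will report differences with confidence intervals.
5. We will analyze criterion separately and tabulate hits and false alarms, so that readers can see where any difference arises.
6. Before attributing a difference to valence, we will compare high- and low-arousal halves within each category, matched on valence ratings. Unstudied images will be split too, giving each half its own false alarm rate.

Our conclusions will concern recognition of whole photographs at this delay. We will make no claims about memory for fine detail, which this test does not assess.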